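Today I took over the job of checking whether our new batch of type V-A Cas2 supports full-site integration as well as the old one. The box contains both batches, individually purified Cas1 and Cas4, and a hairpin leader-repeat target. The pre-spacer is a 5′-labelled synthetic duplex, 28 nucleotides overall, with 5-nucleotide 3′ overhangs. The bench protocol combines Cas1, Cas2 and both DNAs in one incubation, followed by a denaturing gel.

Does the order of addition matter here? It does when long overhangs must be cut back by separately purified Cas4. Cas1 can block that nuclease, so Cas4 then needs a turn alone with the DNA.

My duplex, though, is already in the preferred range of 27–29 nucleotides with overhangs of 4–6. There is nothing to trim, and so no trimming for Cas1 to inhibit. Cas4 can stay in the freezer, and the bench protocol is right as written.

I will combine 10 nM pre-spacer, 1 µM Cas1, 5 µM Cas2 and 150 nM hairpin in our usual HEPES and magnesium buffer. After 30 minutes at 30 °C, I will stop the reactions with EDTA and proteinase K and load the gel.

Because extra Cas2 favours full-site integration, the two batches must be matched carefully in concentration. They will share the same Cas1 and DNA stocks and run in neighbouring lanes, beside a no-protein control. If replicate reactions give similar amounts of half-site and full-site product, I will accept the new batch.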